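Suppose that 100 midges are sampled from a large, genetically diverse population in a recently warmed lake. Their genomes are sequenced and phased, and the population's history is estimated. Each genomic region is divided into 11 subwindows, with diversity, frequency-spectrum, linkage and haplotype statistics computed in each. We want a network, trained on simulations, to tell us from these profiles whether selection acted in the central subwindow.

Begin with a beneficial mutation on one chromosome. When it reaches frequency p, roughly that fraction of chromosomes share its surrounding haplotype, while the remaining 1 − p stay diverse.

At fixation, the center is nearly uniform. Farther out, recombination has let some lineages escape, leaving one common haplotype among diverse others.

Before fixation, the center itself holds that mixture, and recombination has had little time to narrow the footprint. We should thus expect a network trained solely on completed sweeps to call a centered partial hard sweep linked. It should seldom say soft, which typically involves several common haplotypes.

To learn the remaining differences, the network needs labeled examples. Hence we add partial hard and partial soft classes to hard, soft, their linked classes and neutral. Partial sweeps have flanks too, so each needs its own linked class, making nine. Since p is unknown, draw it uniformly from 0.20 to 0.99. Generate about 2,000 regions per class under the midges' history, placing selection in a random noncentral subwindow for linked classes. Normalize each statistic across subwindows and train.

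Most partial hard sweeps should now be recognized, with the original classes largely unharmed. This argument is only plausible, and laboratories' results disagree, so compare five-class and nine-class predictions on fresh simulations.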